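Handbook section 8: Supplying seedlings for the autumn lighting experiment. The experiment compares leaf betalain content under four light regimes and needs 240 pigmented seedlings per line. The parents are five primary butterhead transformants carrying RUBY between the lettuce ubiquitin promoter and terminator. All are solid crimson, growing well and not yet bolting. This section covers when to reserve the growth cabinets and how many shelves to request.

1. Budget 0–50 selfed seeds per parent instead of the usual thousand. Solid crimson plants often appear male sterile, even when vigorous with yellow pollen.
2. Sow staggered wild types now, so flowering overlaps.
3. Wipe their pollen onto the transformants' stigmas from the first flower, because the female side still works. Tag those heads and harvest about two weeks later.
4. Count filled seed before reserving shelves. The forecast rests on limited evidence, and even crossing gives only tens.
5. If 240 seedlings are essential and pink leaves will do, remake the lines with the weaker Arabidopsis ubiquitin 10 promoter and pea RBCS terminator, which usually preserve seed set.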